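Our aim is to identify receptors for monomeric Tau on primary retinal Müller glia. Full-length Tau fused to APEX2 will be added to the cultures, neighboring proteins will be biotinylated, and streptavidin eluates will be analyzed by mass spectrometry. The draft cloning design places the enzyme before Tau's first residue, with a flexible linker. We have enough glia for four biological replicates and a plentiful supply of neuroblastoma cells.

The first analysis will decide which end of Tau carries the enzyme, with the C-terminus as the default. The drafted N-terminal fusion risks losing all detectable binding despite its intact repeats and linker, probably because APEX2 covers a membrane-binding region. An empty candidate list would then say nothing about the glia. Since the evidence comes from a single cell line, we will check our own preparations.

Both fusions and free APEX2 will be applied to neuroblastoma cells at 25, 75, 200 and 600 nM, without serum, for 30 minutes at 4 °C. After cold washing, retained protein and inputs will be immunoblotted. We define net binding as fusion signal minus free APEX2 signal, and will advance the orientation showing a dose-dependent rise. Should neither do so, untagged Tau will be tested next.

Only then will glia be labeled with biotin-phenol and peroxide. Proteins enriched over free APEX2 will require confirmation by co-immunoprecipitation with unfused Tau, ectodomain binding, and reduced uptake after knockdown.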